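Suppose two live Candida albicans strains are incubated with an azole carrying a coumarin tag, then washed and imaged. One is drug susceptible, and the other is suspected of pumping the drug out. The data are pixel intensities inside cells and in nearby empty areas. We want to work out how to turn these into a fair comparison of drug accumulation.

Begin with what a pixel records:

Intensity = background + signal from probe retained after washing.

Retention depends on entry, binding, and export. A difference in export is visible only if entry and binding would otherwise give a signal.

Rhodamine 6G meets that condition in starved cells in PBS, so adding glucose reveals pumping. A coumarin azole can fail it, leaving susceptible cells dark with or without glucose. Both strains then read near zero whatever their pumps do. Rich medium allows labeling, probably because growing cells need the ergosterol pathway that azoles target.

The first step follows from this. Dilute overnight cultures 1:50 in YPAD, shake at 30 °C for two hours, and add probe straight to the culture, initially 1 µM for two hours. Only then wash and mount in PBS.

Next, measurement must not alter entry. Yet the probe is a working antifungal that can boost its own uptake over time, apparently by permeabilizing membranes. So follow a time course, ideally beside a weaker enantiomer, and compare strains before the curves part. Use the weaker form for localization past two hours. Since saturation also hides differences, choose the smallest dose that clearly labels the susceptible strain.

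Now remove the background term for each image:

S = mean cell intensity − mean background intensity.

Average S across independent experiments. Low S is informative only when the susceptible strain is labeled in that run, usually in an endoplasmic reticulum pattern.

Finally, S combines several processes, so it proves neither efflux nor resistance. Test efflux by following rhodamine loss from starved cells after adding glucose, and measure MICs. Stay within a species, because baselines differ.

These mechanisms are inferred from limited evidence. With another tag or species, first examine both control types in PBS, PBS with 2% glucose, and YPAD.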